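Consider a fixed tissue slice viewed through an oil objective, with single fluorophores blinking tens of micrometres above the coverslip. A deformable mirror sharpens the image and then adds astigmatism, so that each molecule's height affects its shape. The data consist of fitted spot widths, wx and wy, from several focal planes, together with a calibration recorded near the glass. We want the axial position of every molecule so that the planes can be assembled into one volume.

Begin with the signal. Astigmatism separates the x and y foci, so near their midpoint the width difference is Δ = wx − wy ≈ Sz, where S is the calibration slope. Error propagation gives σz ≈ σΔ/|S|, with σ denoting uncertainty.

Next, follow the light. Crossing a depth d of sample with index ns, when the objective expects index ni, introduces the path error

W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)],

where ρ is normalized pupil radius and NAρ stays below ns. Expanding in ρ gives defocus and spherical aberration of many orders, all proportional to d. Refocusing and correction remove the lower orders. The remainder grows with depth and suppresses ellipticity, even at an index near 1.48.

A fixed astigmatism therefore gives a slope Sd shallower than the coverslip slope S0. The reported height becomes z × Sd/S0, so planes flatten. Recalibration repairs the scale but leaves the uncertainty at σΔ/|Sd|. If the slope halves, that uncertainty roughly doubles. We must restore the slope itself by applying more astigmatism at greater depth.

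1. Take the coverslip curve of Δ against z as the reference.
2. Simulate the point spread function from W at each depth, preferably vectorially.
3. Refocus and subtract only the modes the mirror corrects, since the remainder causes the problem.
4. Add trial amplitudes, fit the spots with your localization software, and tabulate the best match to the reference.
5. At each site, measure depth, pre-correct spherical aberration, optimize on blinking molecules and add the tabulated amplitude.
6. Record overlapping planes, assign z from the matched curve, correct drift and focal shift, and merge.

Test the result with known stage steps, scaled for focal shift, because lateral sharpness does not validate z. Beyond about 50 µm in stained tissue, background can limit correction and detection regardless of astigmatism.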